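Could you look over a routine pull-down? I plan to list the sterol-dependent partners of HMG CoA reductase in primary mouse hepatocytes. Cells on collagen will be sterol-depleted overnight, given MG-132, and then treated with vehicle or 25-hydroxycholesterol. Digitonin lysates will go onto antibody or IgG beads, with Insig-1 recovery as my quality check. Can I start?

Both arms get a helper chemical while still alive, and equal exposure can distort a comparison if it suppresses the very response being compared. Arabinose, used to switch on a fluorescent label in bacteria, can curb their secretion and make them resemble mutants that cannot secrete.

MG-132 might similarly narrow your sterol effect and shorten your list. Sparse evidence from human fibroblasts indicates that it weakens UBIAD1 binding while preserving reductase and boosting bound Insig-1, so your quality check would pass regardless. For hepatocytes, this is only a suspicion.

First run an inhibitor-free time course, including 30 and 45 minutes, and blot for reductase, Insig-1 and UBIAD1. Do the search without MG-132, at an early time when both partners have risen. Before excluding anything missed under the drug, compare treated and untreated cells side by side.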